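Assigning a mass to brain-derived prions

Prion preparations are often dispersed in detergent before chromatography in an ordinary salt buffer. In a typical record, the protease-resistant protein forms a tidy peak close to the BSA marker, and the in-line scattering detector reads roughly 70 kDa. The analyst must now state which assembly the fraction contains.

Detergent is present in the sample but missing from the eluent. Under these conditions, large prions apparently adsorb until passing micelles release them, and the same micelles can dominate scattering. The two readings may thus share one error. Before naming an assembly, sediment both load and peak against standards on velocity gradients, and favor that result. Advanced disease mostly yields protease-resistant multimers of several hundred kilodaltons or more, while early infection and in vitro amplification can yield mainly small oligomers. Reports conflict across laboratories, so verify the behavior of your own material.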